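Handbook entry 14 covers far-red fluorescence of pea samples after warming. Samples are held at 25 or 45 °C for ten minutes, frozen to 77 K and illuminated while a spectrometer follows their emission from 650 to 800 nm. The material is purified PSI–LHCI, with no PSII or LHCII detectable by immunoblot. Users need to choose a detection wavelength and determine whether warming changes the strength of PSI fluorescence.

Most people would begin by reading the signal at the PSI peak, near 735 nm, and that is the right choice here.

More care is needed when estimating spillover in frozen leaves. There, a slowly declining PSII tail runs beneath and beyond the PSI band, so one detects at the Fv/Fm minimum, near 750 nm, and fits the remaining PSII share. These samples are purified PSI. With no PSII to supply either a tail or spillover, leaving the peak would merely cost signal, and there is no share to fit.

1. Dilute all samples to the same low chlorophyll concentration in the same buffer. Concentrated samples reabsorb their own fluorescence, so confirm that a twofold dilution leaves the spectral shape unchanged.

2. After warming, add an equal amount of an internal standard, such as fluorescein, to each tube. Frozen samples scatter light unevenly, which makes raw intensities hard to compare.

3. Freeze equal volumes in matched tubes after the same time in darkness. Include independent preparations so that the treatment effect can be judged against ordinary variation.

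4. Keep the blue excitation, slit widths and illumination time fixed, because each can affect the reading. Record the standard's emission band as well, without moving the tube.

5. Subtract a frozen buffer blank to remove background light and detector offset.

6. Find the far-red maximum of the 25 °C controls and average a narrow window around it. Use this window for every tube, since it gives the strongest signal, and divide each reading by that tube's standard signal.

7. Inspect the full spectra. Warming may shift the band or uncouple antenna pigments, and a single wavelength would not distinguish these from a simple loss of intensity.

8. Divide each normalised 45 °C reading by its matched 25 °C reading, so that differences between preparations cancel. Report the mean ratio and its uncertainty directly as the change in PSI fluorescence.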